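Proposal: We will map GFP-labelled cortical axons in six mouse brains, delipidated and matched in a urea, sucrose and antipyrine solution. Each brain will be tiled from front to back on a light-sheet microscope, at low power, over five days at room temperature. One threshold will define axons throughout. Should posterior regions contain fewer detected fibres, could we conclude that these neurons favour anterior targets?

Review: In this design, position is tied to time spent awaiting measurement. Prepared specimens can go on changing, and the later a part is read, the less of its starting state remains. RNA in worms warmed in a digestion buffer is a case in point: it fragments, probably because nucleases are still active, while the yield looks normal.

A brain could likewise stay perfectly transparent while its label deteriorates. GFP fades at room temperature as well as bleaching under illumination, so low power may not suffice. Thin posterior fibres could drop below threshold and create the proposed preference. All six brains would share the error, so their agreement would not justify the conclusion.

Please add 1% (w/w) EDTP, sold as Quadrol, to the matching solution, mounting agarose and imaging bath. It makes cleared tissue about 1.4 times as bright and reduces fading over days, although the mechanism is unknown and the multiday evidence is largely qualitative. First run neighbouring slices with and without it, at matched pH, through the five-day schedule. Because protection is partial, retain the low power and finish each brain by reimaging its first tile.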